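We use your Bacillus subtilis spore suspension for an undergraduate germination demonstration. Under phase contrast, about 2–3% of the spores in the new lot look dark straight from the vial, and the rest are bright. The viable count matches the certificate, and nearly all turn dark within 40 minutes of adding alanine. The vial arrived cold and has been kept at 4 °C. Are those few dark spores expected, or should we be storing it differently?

Yes, 2–3% phase-dark spores is normal, and there is no need to change your storage. Purified suspensions usually contain a few spores that germinated or were damaged during preparation, and 95% or more phase bright is a common standard for a good batch. The matching viable count and nearly complete response to alanine both show that this lot is working well.

Keep the vial tightly closed at 4 °C and avoid repeated freezing and thawing. Mix it well and remove a working aliquot for each class with a sterile tip, since traces of alanine or growth medium can trigger germination in the stock. It would only be worth investigating if the dark fraction climbed steadily toward 10% or more, or if vegetative rods appeared.

For the demonstration, have students count 100 to 200 spores at time zero and keep a control without alanine. The few dark spores give them a handy preview of what to look for.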